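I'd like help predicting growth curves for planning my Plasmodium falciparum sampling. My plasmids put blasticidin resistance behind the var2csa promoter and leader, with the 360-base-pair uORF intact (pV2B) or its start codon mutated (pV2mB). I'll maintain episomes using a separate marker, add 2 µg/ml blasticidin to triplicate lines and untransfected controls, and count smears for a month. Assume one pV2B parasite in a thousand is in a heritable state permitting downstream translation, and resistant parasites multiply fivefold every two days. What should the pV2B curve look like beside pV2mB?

The delay follows from the starting fraction. If essentially all pV2mB parasites are resistant, pV2B begins with a thousandth as many growers. Making up that deficit takes log(1000)/log(5), or 4.3 cycles, which is about 8.6 days.

This treatment comes from selection of stable, clonal microbes, and relies on resistance being inherited and sensitive cells staying sensitive. Heritability is given, and separate selection maintains the episomes. However, P. falciparum can acquire blasticidin resistance by reducing uptake through its surface anion channel. That route generally takes weeks to yield a growing culture, so it is unlikely to overtake a subpopulation already present at one in a thousand. The untransfected controls would reveal it.

Plasmids that have lost the uORF could also be selected. To advance the curve appreciably, they would need a starting frequency approaching one in a thousand. Rearrangement does occur, but repression-removing changes are probably much rarer than that. Sequencing recovered plasmids would support a later claim of translational switching.

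The pV2B curve should therefore fall as the sensitive majority dies, then rise parallel to pV2mB on a logarithmic plot, roughly nine days behind. Starting at 1% parasitaemia, pV2mB would reach 5% on day 2 and need splitting. Resistant pV2B parasites would start at 0.001%, reaching about 0.025% on day 4, 0.1% on day 6, 0.6% on day 8 and 3% on day 10, while untransfected controls clear. Smear daily through about day 14, exclude dying forms, correct for dilutions, and then sample every two days.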